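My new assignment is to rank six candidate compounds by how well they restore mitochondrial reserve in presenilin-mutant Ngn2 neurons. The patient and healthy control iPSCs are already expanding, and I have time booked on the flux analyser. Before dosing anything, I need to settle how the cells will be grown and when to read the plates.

Most people would screen in routine maintenance medium, but its antioxidants can mask the spare capacity deficit, leaving nothing to rescue. I will base the screen on B-27 minus antioxidants, switching all lines on day 5.

Even so, Ngn2 by itself may not separate patients from controls until day 20. Reading at day 12 is more realistic if I also induce miR-9/9* and miR-124.

Not every lab sees this effect. Before spending compounds, I will compare vehicle-treated cultures in both supplements at both ages and confirm that there is a gap to close.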